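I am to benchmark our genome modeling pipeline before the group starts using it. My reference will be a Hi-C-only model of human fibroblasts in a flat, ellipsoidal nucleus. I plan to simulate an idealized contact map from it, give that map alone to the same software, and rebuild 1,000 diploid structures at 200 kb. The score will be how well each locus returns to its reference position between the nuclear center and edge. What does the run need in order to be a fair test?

The setting I most need to get right is the lowest interchromosomal contact probability I keep. My instinct would be to clear out everything under about 1% as noise. In this kind of reconstruction, though, even a cutoff of 0.008 fails to recover the reference radial positions, whereas 0.002 recovers them. Higher cutoffs also weaken the separation of active and inactive chromatin. Each rare contact occurs in only a few structures, but together they constrain where the modeled chromosomes sit. I could end up blaming the software for my own filtering.

Why do they matter so much? The particular pairs may carry positional information, or their sheer number may just balance the restraints within chromosomes. I don't have to settle that, because I would keep them in either case.

So my procedure is this:

1. I will give interchromosomal contacts their own cutoff, separate from the intrachromosomal one, with a final value of about 0.002. That admits contacts expected in two of my 1,000 structures. Being so close to the sampling limit is no reason to exclude them.

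2. I will add contacts in stages, starting with the most probable, and optimize to convergence after each addition.

3. I will finish the schedule even if an earlier stage satisfies all its restraints and gives sensible distances within chromosomes. Both can be true while loci sit at the wrong depth in the nucleus.

4. I will take radial positions from the final population and compare them with the reference, locus by locus.

Success here won't establish the same advantage for experimental maps, where random ligation and counting noise hit rare contacts hardest. For those, I'll build at both 0.008 and 0.002 with everything else fixed and compare against imaging or lamin DamID that I haven't fitted. For this benchmark, I'm scoring the pipeline once the 0.002 stage has converged.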